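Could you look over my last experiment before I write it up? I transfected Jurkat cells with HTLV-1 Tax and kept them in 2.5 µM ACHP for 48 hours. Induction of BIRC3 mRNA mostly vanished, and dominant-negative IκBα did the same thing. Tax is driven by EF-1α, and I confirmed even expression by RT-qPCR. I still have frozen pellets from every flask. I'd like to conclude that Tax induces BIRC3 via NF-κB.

Your evidence for even Tax expression is all RNA. Two days of NF-κB blockade in T cells can destabilize Tax protein while leaving its message intact, and EF-1α offers no protection. Dominant-negative IκBα can do likewise, so both results might reflect a shortage of Tax. Not every lab sees this, so test it in your pellets.

1. Blot them for Tax within the linear range. If levels match, your interpretation stands.
2. If Tax is down, repeat the experiment alongside uninhibited cells given progressively less Tax plasmid at constant total DNA. Graph BIRC3 induction against Tax protein.
3. For each blocked sample, divide its fold change minus one by the curve's fold change minus one at the same Tax level. A ratio close to one means depletion could account for your result, whereas a much smaller ratio supports an additional role for NF-κB. Disregard the ratio if the curve is near baseline there.

For now, write that blockade reduced BIRC3 induction, which could reflect weaker downstream signaling, less Tax protein, or both.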